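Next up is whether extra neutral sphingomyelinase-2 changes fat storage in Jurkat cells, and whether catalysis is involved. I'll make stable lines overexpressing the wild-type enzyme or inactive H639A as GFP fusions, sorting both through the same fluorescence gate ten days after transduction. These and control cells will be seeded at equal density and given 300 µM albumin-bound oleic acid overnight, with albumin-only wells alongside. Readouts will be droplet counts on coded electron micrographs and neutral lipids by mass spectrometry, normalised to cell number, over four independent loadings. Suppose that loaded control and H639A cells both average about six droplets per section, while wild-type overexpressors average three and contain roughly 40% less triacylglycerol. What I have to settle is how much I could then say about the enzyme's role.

The obvious reading is that extra enzyme reduces fat storage and needs its catalytic activity to do so. Droplet counts halve, and the triacylglycerol measurement independently shows less stored fat. H639A, sorted to comparable expression, behaves like the control, which argues against an effect of transduction, GFP or protein burden.

Could the bulky GFP have inactivated the wild-type enzyme? Then I would be comparing two dead proteins, and both lines should sit at about six droplets. That would matter for a null result, but here wild type gives three, and the fusions differ only at a catalytic residue. Any partial impairment by the tag would make me underestimate the effect, and could not create this difference.

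The straightforward reading therefore holds. With the pattern consistent across the four loadings, I can say that overexpressed neutral sphingomyelinase-2 limits fat storage in oleate-loaded Jurkat cells in a catalysis-dependent way, giving about half as many droplets per section and roughly 40% less triacylglycerol per cell.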